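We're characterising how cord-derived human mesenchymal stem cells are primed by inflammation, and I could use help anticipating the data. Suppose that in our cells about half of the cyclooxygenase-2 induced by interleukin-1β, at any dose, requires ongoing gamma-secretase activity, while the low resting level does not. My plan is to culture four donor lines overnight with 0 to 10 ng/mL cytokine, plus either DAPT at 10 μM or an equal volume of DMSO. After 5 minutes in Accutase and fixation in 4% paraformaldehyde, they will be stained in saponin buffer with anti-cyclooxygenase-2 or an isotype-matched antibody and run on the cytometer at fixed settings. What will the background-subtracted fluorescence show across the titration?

I'll start with the protein being made. Interleukin-1β induces cyclooxygenase-2, which stays in the endoplasmic reticulum and nuclear envelope, so although its prostaglandin products leave the cell, my antigen does not. DAPT at 10 μM should inhibit gamma-secretase well overnight. Could it lower the signal through another target? That effect would have to rival a halving of induction, and DAPT is fairly selective at this routine concentration, with the solvent matched. I think that unlikely, although a structurally different inhibitor would strengthen the attribution.

At harvest, Accutase can trim surface proteins but cannot reach this one, and five minutes allows little turnover. Paraformaldehyde then holds it in place, and saponin admits the antibody, provided it stays in the staining and wash buffers. Incomplete access would scale both arms similarly.

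At the cytometer, these large cells contribute considerable autofluorescence, which could obscure the low resting level. Subtracting each condition's own isotype value removes most of that background, and any remainder should be small beside the induced signal.

I therefore expect low, overlapping readings without cytokine, then a dose-dependent rise in both arms, probably flattening towards 10 ng/mL. The DAPT curve should rise about half as far above baseline at every dose, with little sideways shift. For illustration, if resting cells read 100 and stimulated DMSO cells read 1,100, DAPT cells should read about 600. Donors will differ in amplitude, but each should show that approximate halving of the induced portion.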